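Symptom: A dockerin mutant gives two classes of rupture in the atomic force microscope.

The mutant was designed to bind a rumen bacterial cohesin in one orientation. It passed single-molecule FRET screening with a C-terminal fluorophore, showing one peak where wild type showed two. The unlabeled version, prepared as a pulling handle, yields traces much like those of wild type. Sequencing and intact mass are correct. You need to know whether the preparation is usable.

Likely cause: The fluorophore may have done much of the blocking. It can disfavor one orientation enough for a weak mutation to erase that peak, while leaving both visible in wild type. Without it, the targeted orientation may even dominate. Collecting more FRET events will only reproduce the bias.

Test: Pull the mutant with and without the fluorophore, using identical site-specific tethers and contact times. Include both forms of wild type if possible. Accept only traces showing marker-domain unfolding from each partner. Classify by the entire curve, since strong complexes can break at low force after a stabilizing domain unfolds.

Convert each targeted fraction f to odds, f/(1−f), and divide the labeled odds by the unlabeled odds. A ratio clearly below one implicates the dye. If it is near one, vary the contact time, because brief encounters may reflect association rates instead of equilibrium.

Remedy: Judge the handle by its unlabeled fraction, and redesign the mutation if that is too high. For future screens, place dyes away from both interfaces and the substitutions.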